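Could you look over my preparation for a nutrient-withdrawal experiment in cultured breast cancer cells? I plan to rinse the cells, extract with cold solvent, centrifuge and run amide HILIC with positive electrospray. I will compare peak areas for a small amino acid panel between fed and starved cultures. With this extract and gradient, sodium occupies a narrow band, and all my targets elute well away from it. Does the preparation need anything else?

Your extraction is sufficient as planned.

The case for adding a desalting step arises when sodium suppresses the compounds being measured. Human plasma on an amide column is the familiar example. There, cation-exchange cleanup takes the sodium cluster peak down more than tenfold and improves most protonated signals. It also increases the [M+2Na−H]⁺ areas of most amino acids eluting after sodium, so plasma analysts judge removal from the cluster and keep the cleanup when their targets benefit.

You have cancer cell extracts with a narrow sodium band, and none of your targets co-elutes with it. Desalting should be skipped under those conditions. It would add handling and cartridge plasticizers, and it can lose analytes, to relieve suppression in a part of the run you are not using.

Rinse and extract fed and starved cultures identically, centrifuge, and randomize the injection order. Include your usual blank and pooled quality control, and normalize to cell number or protein. Then compare the protonated peak areas from the extracts as they are, with no desalting.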